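A large effect in one fraction of a sample looks small when you measure all the fractions together.

Take cultured cells labelled "dividing" before a stress. Some then enter a resting state and survive better, but their advantage disappears into the group's average, making rest seem less protective. Following each lineage separates the fates.

Or take DLC1, a regulator that can switch off the signalling protein Rho along a vessel cell's underside. An extract of the entire cell shows no loss, because Rho remains active elsewhere. Imaging just the underside reveals it.

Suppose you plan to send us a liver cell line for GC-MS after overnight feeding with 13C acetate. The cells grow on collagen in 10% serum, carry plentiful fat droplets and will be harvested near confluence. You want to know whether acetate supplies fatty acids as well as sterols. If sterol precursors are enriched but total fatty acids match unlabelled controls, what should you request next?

That total spans both active and idle material, and the more idle material there is, the fainter the change. Newly synthesised chains resemble the converting cells or the cell's underside, with droplet fat and serum lipid supplying the rest. We would suspect a false negative before accepting that synthesis is off.

Serum-grown procyclic trypanosomes set the precedent. They send similar amounts of acetate into fatty acids and sterols, yet overnight 13C appears in their own sterols and leaves total fatty acids at background. The larger pool probably helps hide synthesis that 14C readily detects.

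Your line needs its own check. Since we cannot separate old and new palmitate chromatographically, request [1-14C]acetate labelling in the same medium for the same time. We will extract, transesterify, separate methyl esters from sterols on thin-layer plates and count both. Hidden synthesis should produce a radioactive ester band. Meanwhile, report fatty acid enrichment as below detection.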